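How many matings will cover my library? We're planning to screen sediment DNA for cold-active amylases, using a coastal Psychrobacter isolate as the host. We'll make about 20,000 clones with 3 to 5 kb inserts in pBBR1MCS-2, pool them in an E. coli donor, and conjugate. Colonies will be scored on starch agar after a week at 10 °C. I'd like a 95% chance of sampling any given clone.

Best answer: The calculation needs a yield per mating, and yours rests on a backbone chosen for its performance in other hosts. Scaling up compensates for rare transfer. It can't compensate for DNA that the recipient fails to reproduce, because none of those transfers becomes a colony.

If that describes your isolate and pBBR1, no number of matings will give coverage, and you'll have spent your sediment DNA on a library that is stranded in E. coli.

Psychrobacter is a genus in which pBBR1MCS-2 sometimes fails outright. Supplying a replication region from a native plasmid can restore colonies, so it is probably a replication problem. The evidence covers few strains, and another lab uses the plain vector successfully, which is why you need to try your own.

Choose a mobilizable shuttle with a native Psychrobacter replicon before building anything. Conjugate it empty into the isolate, verify intact plasmid in purified transconjugants, and measure how much resistance survives a week without selection. Make the library in that validated vector, and run one small mating to measure the yield with inserts. With evenly represented clones, 95% needs about threefold coverage, so divide 60,000 by that yield to get your number of matings.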